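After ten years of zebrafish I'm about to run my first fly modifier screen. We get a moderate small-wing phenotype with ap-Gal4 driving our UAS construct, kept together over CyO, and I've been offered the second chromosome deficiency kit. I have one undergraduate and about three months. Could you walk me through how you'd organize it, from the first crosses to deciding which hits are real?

I'd run it as a single-generation screen, crossing your stock to each deficiency and scoring straight-winged offspring. The kit is roughly 200 stocks, which is manageable in three months.

- Spend weeks 1 to 3 expanding your stock in bottles, since virgins will be limiting. Pilot crosses to w1118, ideally the isogenic deficiency background, and make a five-point photographic scale.
- In weeks 4 to 7, set up 50 crosses weekly, each with five virgins and three deficiency males, plus w1118 controls. Hold them at 25°C, because Gal4 is temperature sensitive, and flip after three days for a backup.
- Score 20 flies per sex, blind, on days 11 to 16. Count curly siblings too, since missing straight wings may mean lethal enhancement. Check that each stock's balancer carries Cy.
- In weeks 8 to 10, repeat candidates and measure mounted wings in Fiji. Cross them to ap-Gal4 alone to expose effects independent of your construct. The usual driver is an apterous mutant, so distrust deficiencies removing ap.
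- Use the remaining weeks to test your best five or so with overlapping deficiencies, and against an unrelated UAS phenotype to catch general Gal4 effects.

Believe hits that repeat, pass both controls and recur with an independent deletion. Expect to finish with intervals, and order mutants and RNAi lines as hits appear so that gene identification can follow.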